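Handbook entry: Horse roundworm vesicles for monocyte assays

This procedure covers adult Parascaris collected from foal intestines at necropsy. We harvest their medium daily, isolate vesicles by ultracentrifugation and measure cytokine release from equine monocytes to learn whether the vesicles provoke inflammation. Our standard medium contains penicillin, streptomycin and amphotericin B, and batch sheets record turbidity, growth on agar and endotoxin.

Standard medium and a clean batch sheet are usually considered sufficient, yet mycoplasma can persist through washing and these drugs without appearing in any of those records. It pellets with vesicles and can activate monocytes through TLR2.

1. Add 10 µg/mL ciprofloxacin to saline containing the usual drugs. Wash at 37 °C four times for 15 minutes, then three times for an hour, using fresh solution each time. The addition matters because mycoplasma lacks penicillin's target and often tolerates streptomycin.
2. Maintain 5 µg/mL ciprofloxacin at every daily medium change, because survivors could regrow. Do not assume gentamicin is equivalent.
3. Check each harvest by mycoplasma PCR and on agar before pooling. Reject it if either is positive, since one contaminated day spoils the pool and purification cannot be trusted to rescue it.
4. On first use, run cultures with and without ciprofloxacin, comparing mycoplasma status, worm movement and vesicle activity. These doses were developed in one laboratory for pig roundworms, and their effects on vesicles remain uncertain.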